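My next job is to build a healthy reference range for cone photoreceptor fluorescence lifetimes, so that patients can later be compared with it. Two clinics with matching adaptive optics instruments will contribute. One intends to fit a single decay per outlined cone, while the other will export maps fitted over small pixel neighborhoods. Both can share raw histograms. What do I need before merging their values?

I need one analysis for everyone. Per-cell fits run longer than neighborhood fits in healthy pigment epithelium, and cones might follow suit. I needn't know why to see that mixing them could distort the range. Reports vary by lab, and counts and algorithm can matter, so I'll fit some files both ways and test repeatability on half-recordings. Unless single-cone fits prove stable, I'll compare individual cones by phasors, their decays' normalized Fourier coordinates at the laser repetition frequency. I'll request raw data, refit everything per cone at similar counts, and base the range on image averages.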